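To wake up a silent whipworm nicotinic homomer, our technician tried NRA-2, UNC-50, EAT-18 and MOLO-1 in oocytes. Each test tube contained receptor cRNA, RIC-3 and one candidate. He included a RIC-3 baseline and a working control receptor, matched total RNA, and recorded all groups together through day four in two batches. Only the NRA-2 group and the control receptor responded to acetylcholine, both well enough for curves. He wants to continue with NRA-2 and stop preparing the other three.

The question for review is whether the negative groups can be taken at face value. They could not be if the candidates had shared an injection. Accessory proteins can interfere with each other, so a silent mixture may contain a helper that would work if added to RIC-3 alone.

In this attempt, each tube held one candidate. No other candidate was present to mask UNC-50, EAT-18 or MOLO-1, and there is no pool to take apart. His reading is right: those three did not rescue this receptor under these conditions, and NRA-2 did. The working control, late recordings and second batch also make poor oocytes or slow expression unlikely explanations.

He can proceed as he intended.

First, he should file the peak currents by group, day and batch, including healthy cells that gave no response. This preserves the basis for the decision.

Second, he should fix the recipe as receptor, RIC-3 and NRA-2 at the amounts he has already used, and choose the recording day that gave dependable responses in healthy cells.

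Third, he can stop transcribing the other three cRNAs and store their plasmids. He has a usable current, so nothing requires him to search through combinations or build a chimera.

Fourth, he should check each new batch with 100 µM acetylcholine and keep running the control receptor, because expression varies between frogs.

Fifth, he can collect his concentration series, washing fully between applications and repeating a reference pulse to detect rundown. Each cell's responses should be normalized and fitted separately before the estimates are summarized.

Finally, his report should list the accessory proteins used and limit the negative conclusion to this assay. Failure to rescue a receptor in oocytes does not show that a protein has no role in the worm. The plan is approved without a repeat screen.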